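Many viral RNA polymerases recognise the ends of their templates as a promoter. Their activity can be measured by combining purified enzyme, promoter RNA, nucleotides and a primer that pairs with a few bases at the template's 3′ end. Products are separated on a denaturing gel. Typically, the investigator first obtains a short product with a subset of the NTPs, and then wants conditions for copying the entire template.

Each band arises from a primer seated on bases that the protein leaves accessible. When the template is held rigidly, designing for duplex stability can therefore backfire. A primer pairing beyond the base at +1, the incoming nucleotide site, may extend weakly until the NTP matching that base is supplied, and then fail. Competition is the probable cause, even when no unprimed RNA appears.

Identify the +1 base in a pre-initiation structure and end the primer opposite it. Without a structure, compare otherwise identical primers with two and three matches. Test each without the matching NTP, where the template permits extension, then with it, and finally with all four. Shorten the overlap if product disappears. Include a no-primer control, and verify enzyme activity with a dinucleotide complementary to the first two bases. Stalled products should measure primer length plus last position copied, minus overlap.

Support for this effect is qualitative and narrow, so test each enzyme. Influenza polymerase seats its template one position deeper and accepts capped primers with either overlap. Long, preannealed duplexes fall outside this reasoning.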